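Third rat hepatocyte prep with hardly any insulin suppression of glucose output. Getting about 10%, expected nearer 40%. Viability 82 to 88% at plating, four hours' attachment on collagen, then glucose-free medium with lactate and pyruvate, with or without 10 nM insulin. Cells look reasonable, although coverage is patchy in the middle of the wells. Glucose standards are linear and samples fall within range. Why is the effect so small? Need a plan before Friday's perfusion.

My best bet is that glucose output is too close to basal for insulin to suppress much. Insulin works most clearly against a glucagon or cAMP drive. In order, I'd address these:

1. Add a stimulus. Try 1 nM glucagon, with insulin added 30 to 60 minutes earlier and kept present. Strong cAMP stimulation can overwhelm insulin.
2. Allow longer recovery, since freshly digested cells can respond poorly. After attachment, culture overnight in serum-free, low-glucose medium with 10 to 100 nM dexamethasone. Omit insulin, as carryover suppresses your controls.
3. Reduce glycogen, which can mask gluconeogenesis. Preincubate for one to two hours without glucose, wash twice, then collect for four to six hours.
4. Check the insulin. Use a fresh aliquot diluted with 0.1% BSA to limit losses to plastic.

On Friday, split the prep between same-day and overnight assays. Run basal, insulin, glucagon and both hormones in triplicate, plus substrate-free wells to estimate glycogen's contribution. Lyse spare wells after 10 minutes with or without insulin for phospho-Akt. A strong response points to assay conditions, while a weak one with fresh insulin suggests trying gentler collagenase digestion.

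Your viability is adequate, and patchiness probably just adds noise. Rock plates in a cross instead of swirling, and normalize to protein. If suppression stays small, try Pck1 and G6pc mRNA as a more sensitive readout.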